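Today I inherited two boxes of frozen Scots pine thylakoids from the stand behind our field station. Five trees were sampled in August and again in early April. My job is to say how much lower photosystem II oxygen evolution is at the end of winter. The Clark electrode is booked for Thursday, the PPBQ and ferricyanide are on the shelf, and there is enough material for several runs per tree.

Each trace will arise from oxygen release minus light-driven uptake, which continues in pine despite my acceptors. In air, August signals could stall and April signals could turn negative, exaggerating the winter loss. Subtracting darkness would not help.

I will therefore take the buffer to zero oxygen with nitrogen, inject the thylakoids in the dark, and bubble on until the oxygen they introduced is gone too. Then I will shut off the gas, seal the bubble-free chamber and light it immediately. Both months get identical handling, and I will compare early net slopes.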